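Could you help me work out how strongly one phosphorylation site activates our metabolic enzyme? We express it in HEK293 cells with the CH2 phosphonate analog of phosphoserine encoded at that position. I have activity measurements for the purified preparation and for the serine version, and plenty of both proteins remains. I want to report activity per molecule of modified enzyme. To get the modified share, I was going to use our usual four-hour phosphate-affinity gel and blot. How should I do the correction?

The usual approach is to reuse a run optimized for phosphoserine, but that can undercount the analog and inflate your corrected activity. On Phos-tag gels, the analog form can travel much more slowly than either natural form, despite what its pKa suggests. By the time phosphoserine separates from serine, the band you need may be too diffuse to measure. Get that fraction right first.

1. Make serine, phosphoserine and analog versions of the enzyme in E. coli as standards. Run them with your assayed preparation, a no-analog control and wild-type enzyme from the same cells, since native phosphorylation can add bands.
2. Replace the four-hour run with about 100–120 minutes at 25 mA on an 8% Phos-tag gel. Adjust to the earliest stop that gives a tight, clearly separated analog band. If you see smearing, stop sooner.
3. Allow serine and phosphoserine to share the lower band.
4. Transfer the whole resolving gel, and identify the upper band by its match to the standard and its dependence on added analog. This order has little testing across proteins, so rely on your standards.
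5. Calculate f = upper / (upper + lower). Titrate the analog for future preparations, but be prepared for only about half to be modified, even at 25 mM in phosphoserine-depleted cells.
6. Verify that ordinary SDS-PAGE merges the bands. Use tandem mass spectrometry to search the site for analog, phosphoserine, serine and glutamine.
7. Using activities per amount of enzyme, calculate modified activity = [preparation activity − (1 − f) × serine activity] / f.

That last step assumes that the molecules act independently and that the lower-band material behaves like the serine enzyme. Check for phosphoserine on a separate, longer gel, and assay a glutamine variant if that residue is abundant.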